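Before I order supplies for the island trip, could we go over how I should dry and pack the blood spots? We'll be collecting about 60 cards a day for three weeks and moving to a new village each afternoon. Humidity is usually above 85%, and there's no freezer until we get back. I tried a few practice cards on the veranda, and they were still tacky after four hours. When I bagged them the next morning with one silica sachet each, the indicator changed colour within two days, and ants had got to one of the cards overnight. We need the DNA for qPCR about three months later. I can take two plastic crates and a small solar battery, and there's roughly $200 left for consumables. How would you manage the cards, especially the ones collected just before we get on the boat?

I'd turn one crate into a sealed drying box, because cards won't dry fully in that air. Choose one with a gasket, which also excludes ants. Fit slotted racks for 120 cards, a small USB fan and 2 kg of silica gel in cloth bags. Use 20 to 30 µL spots if your assay allows, and dry them overnight, aiming below 30% humidity.

Before boarding, give the last cards a few minutes to soak in, then secure them in the racks without touching. They can dry during the crossing, with the crate shaded and protected from spray.

Once dry, put each card in a glassine envelope and pack ten per heavy zip bag with 20 g of silica and a humidity indicator. Store these in the second crate, checking daily. Kept dry, they should be fine for qPCR at three months. Back home, freeze at −20°C and warm the bags before opening.

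For 1,260 cards, allow roughly $90 for 8 kg of bulk indicating silica, $80 for envelopes, bags and indicators, and $25 for the fan and a hygrometer. Regenerate loose gel in a pan over low heat, and cool it in a closed tin.

Trial a full day's load before leaving. If cards are still tacky by morning, add silica and space them further apart.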